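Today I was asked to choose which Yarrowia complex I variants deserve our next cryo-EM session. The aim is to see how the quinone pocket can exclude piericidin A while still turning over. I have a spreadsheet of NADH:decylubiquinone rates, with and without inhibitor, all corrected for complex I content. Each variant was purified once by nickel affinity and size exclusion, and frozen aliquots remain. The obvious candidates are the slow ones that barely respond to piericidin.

I cannot choose from this spreadsheet yet. A slow, insensitive rate is also what dead complex I would give if some NDH2, the alternative NADH dehydrogenase, came through the columns with it. Carryover differs between preparations, so no common correction will rescue these numbers. I could spend the session imaging an enzyme that never turns over.

I will thaw the candidates and wild type and remeasure with 200 µM deamino-NADH, which NDH2 essentially does not oxidize. Each gets 200 µM decylubiquinone, with and without 1 µM piericidin, and I will fit the decline in A340 minus A380. Parallel NADH wells will expose contamination as insensitive activity confined to that donor.

I will compare rates before any content correction, since dividing background by a quarter of normal content makes it four times larger. Even inactive enzyme can read around 0.5 µmol/min/mg, so I need my own baseline from inhibited wild type.

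A variant makes the shortlist only if its inhibited deamino-NADH rate clearly exceeds that baseline and a piericidin titration confirms resistance.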